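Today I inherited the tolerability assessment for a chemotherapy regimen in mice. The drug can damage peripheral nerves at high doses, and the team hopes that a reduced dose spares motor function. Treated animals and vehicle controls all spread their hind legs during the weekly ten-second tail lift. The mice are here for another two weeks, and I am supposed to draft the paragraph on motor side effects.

If the lower dose does harm, I expect it to be slight, and ten seconds could easily miss that. Mildly neuropathic mice may look fully splayed through the first minute or two and narrow only afterward. Healthy ones generally remain open for six. My paragraph has to wait until I have watched long enough.

I will request approval for a single continuous six-minute tail suspension, filmed from the belly side on a fixed support and ended early for distress. On coded videos, I will measure the heel-to-tail-base-to-heel angle at preset times, averaging over minutes 1–2 and again over minutes 4–5. A yes-or-no score could overlook partial closure. My main comparison will be treated versus vehicle in the later window, with one value per animal.

I am borrowing this timing from one inherited neuropathy, and it may not transfer to drug injury. Minute-by-minute plots will show whether controls hold their spread and when any separation starts. I also want rotarod and nerve conduction data, since even six normal minutes cannot rule out nerve damage.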